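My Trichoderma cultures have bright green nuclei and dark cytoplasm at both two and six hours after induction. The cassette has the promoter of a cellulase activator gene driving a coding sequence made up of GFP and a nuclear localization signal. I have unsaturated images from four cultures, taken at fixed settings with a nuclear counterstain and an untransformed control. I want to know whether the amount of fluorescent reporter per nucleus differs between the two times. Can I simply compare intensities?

Yes, you can. Brightness becomes misleading when GFP stands in for an attached transcription factor, which may be degraded while the tag survives in the nucleus. Your cassette encodes no attached factor, and fluorescent GFP is the very thing you want to measure, so a blot for cleavage is unnecessary.

Outline nuclei with the counterstain, sum their green intensity and subtract the background from the untransformed control. Average within each culture, make a paired comparison of the two times across the four cultures, and report the change in nuclear reporter signal.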